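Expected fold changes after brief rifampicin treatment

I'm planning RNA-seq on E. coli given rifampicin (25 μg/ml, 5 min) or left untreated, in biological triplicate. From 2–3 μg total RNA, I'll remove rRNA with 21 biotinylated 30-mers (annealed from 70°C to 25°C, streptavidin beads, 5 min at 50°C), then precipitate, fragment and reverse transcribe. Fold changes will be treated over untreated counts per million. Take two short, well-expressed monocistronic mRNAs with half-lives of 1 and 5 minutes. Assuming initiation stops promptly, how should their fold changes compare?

The mRNA with the 1-minute half-life should have a fold change about 16 times smaller than the other, a difference of about four log2 units.

Five minutes is five half-lives for the first transcript, leaving 1/32, and one half-life for the second, leaving 1/2. Polymerases already elongating finish short genes within seconds to tens of seconds, so that delay changes the estimate only modestly.

Counts per million multiply both fractions by the same factor, because the whole mRNA pool shrinks. If the counted pool fell to a quarter, for example, the fold changes would be about 0.125 and 2. The more stable message can therefore appear to rise while the ratio stays at 16.

The depletion oligonucleotides could capture some of a partly complementary mRNA, but to distort its fold change they would have to remove different fractions in the two conditions. With the same sequence, the same protocol and probes in excess, any loss should be similar and cancel. Well-expressed transcripts should retain enough reads to show the roughly 16-fold difference.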